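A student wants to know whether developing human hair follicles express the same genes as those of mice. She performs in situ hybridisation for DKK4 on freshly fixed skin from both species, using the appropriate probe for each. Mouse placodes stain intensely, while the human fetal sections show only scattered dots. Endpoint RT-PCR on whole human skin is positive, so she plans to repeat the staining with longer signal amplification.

Question 1: Does the PCR band mean that her staining failed?

Answer: No. Endpoint PCR can detect RNA far too rare to localise. Background staining is the expected DKK4 result in uncultured human fetal skin, although its placodes express other WNT targets. Stronger amplification is unlikely to reveal a mouse pattern.

Question 2: What should she do instead?

Answer: She should first demonstrate placodes and intact RNA by probing the same or neighbouring sections for EDAR, FGF20 or SHH. Next, she should make a human positive control by giving explants 250 ng/mL WNT3A and 500 ng/mL RSPO2 for roughly 20 hours, with vehicle alongside. Culture alone induces a little DKK4, and stimulation induces considerably more. Her mouse slide cannot validate the human probe.

Question 3: What may she conclude?

Answer: If stimulated explants stain and confirmed native placodes do not, DKK4 is below detection. If neither stains, she must troubleshoot the probe and stimulation. The supporting evidence is sparse, and a blank excludes neither trace or transient expression nor a function.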